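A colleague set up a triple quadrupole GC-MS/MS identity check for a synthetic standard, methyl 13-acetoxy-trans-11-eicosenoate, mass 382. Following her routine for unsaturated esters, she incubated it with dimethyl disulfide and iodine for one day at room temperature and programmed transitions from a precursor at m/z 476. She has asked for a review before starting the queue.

That precursor assumes addition, whereas this allylic acetate mainly undergoes slow substitution, whatever the detector. Extend the incubation to four days and acquire full scans before choosing transitions. Target the two isomeric mono(methylthio) alkenes at 370, since the tris(methylthio) products at 464 will remain minor. Finding both isomers does not make the standard impure, and they locate only the allylic unit. For a conventional bis(methylthio) adduct, react the free alcohol for one day and avoid subsequent acetonitrile/HCl hydrolysis, which would break it down mostly into thioethers.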